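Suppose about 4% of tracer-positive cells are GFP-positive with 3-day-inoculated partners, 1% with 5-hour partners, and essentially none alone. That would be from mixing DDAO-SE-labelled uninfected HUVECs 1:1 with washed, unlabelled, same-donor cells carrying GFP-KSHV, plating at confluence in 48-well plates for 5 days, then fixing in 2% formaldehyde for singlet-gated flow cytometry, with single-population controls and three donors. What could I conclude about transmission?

You could conclude that KSHV passes from inoculated to previously uninfected HUVECs in co-culture, about four times as often with 3-day partners as with 5-hour partners, provided the donors agree.

The tracer identifies the recipients, GFP reports their infection, and singlet gating and the single-population controls make doublets or background unlikely explanations. Tracer loss could hide recipients if they divided many times, but DDAO-SE binds covalently to protein and confluent HUVECs divide little. One or two divisions should leave them well separated from unlabelled cells, as your labelled-only control will show at day five. Both co-cultures also use the same labelled recipients, so fading would not explain the difference.

Leftover inoculum should be more abundant on the 5-hour cells. It may contribute to their 1%, but the higher figure with 3-day partners points to virus newly produced by infected cells. The experiment does not distinguish transfer by direct contact from virus released into the medium, which would take a transwell or supernatant-transfer comparison.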